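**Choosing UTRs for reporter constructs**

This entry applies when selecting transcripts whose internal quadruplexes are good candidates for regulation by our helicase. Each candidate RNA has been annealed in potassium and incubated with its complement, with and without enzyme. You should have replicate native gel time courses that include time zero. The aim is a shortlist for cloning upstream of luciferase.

Shortlist candidates by loss of their intramolecular band, because duplex can arise entirely from a coexisting intermolecular quadruplex.

1. Inspect each candidate for a slow band that weakens after lithium annealing, since intermolecular folding depends on sequence.
2. Divide every species by total lane signal, so that loading differences cancel and the product's source is visible.
3. Calculate 1 − m(t)/m(0), where m is the intramolecular fraction, because the reporter is meant to test that fold.
4. Advance candidates whose loss reproducibly exceeds that with complement alone. Abundant duplex with unchanged m does not qualify.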